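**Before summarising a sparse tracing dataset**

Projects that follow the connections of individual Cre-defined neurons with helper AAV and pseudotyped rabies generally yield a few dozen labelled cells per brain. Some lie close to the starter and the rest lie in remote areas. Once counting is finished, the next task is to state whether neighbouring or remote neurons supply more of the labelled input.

1. Count labelled cells in several Cre-negative animals given identical injections, sampling and survival time. Even split-ATG helpers leak TVA, creating tag-negative false inputs near the injection that accumulate and can rival the real ones.
2. Verify that remote areas are blank in these animals, because that permits correcting local counts alone.
3. Calculate (mean local − mean control)/mean remote, since the raw ratio exaggerates local input.
4. Subtract the highest control count from each brain's local count instead, because leak varies. Report only conclusions that still hold.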